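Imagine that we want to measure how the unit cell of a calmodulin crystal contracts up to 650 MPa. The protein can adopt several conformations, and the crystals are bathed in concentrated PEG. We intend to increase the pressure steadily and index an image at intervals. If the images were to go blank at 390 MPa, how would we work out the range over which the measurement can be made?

Start with what produces the data. Bragg spots arise because many unit cells scatter in step, so their presence reports the order of the lattice at the moment of exposure.

That order can depend on both the present pressure P and the history H by which the crystal got there. Write the diffraction quality as Q(P, H). A steady ramp samples just one history, and a blank image tells us only that

Q(390 MPa, steady ramp) ≈ 0.

Calling 390 MPa the limit asserts that Q also vanishes for other histories, which we have not measured.

That assertion can be false. In one H-Ras crystal form in concentrated PEG, continuous compression through a transition abolishes diffraction, while an overnight hold well below it allows good diffraction above it. This is a qualitative observation with no established cause. For calmodulin it identifies a risk, and the following steps check for it.

1. Compress a second crystal normally. If it reaches 650 MPa with good diffraction and a stable cell, no special treatment is needed.
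2. If it fails at about the same point, call that pressure P_fail. There is now a reason to try a different history.
3. Choose P_hold ≈ (2/3) × P_fail, which here is 260 MPa. The fraction is a starting guess borrowed from Ras and does not follow from theory.
4. Keep a fresh crystal at P_hold overnight, then climb to 650 MPa. This is the decisive step, since good spots there show that 390 MPa was a limit of the route.
5. To learn whether the wait has to come first, leave a failed crystal at 650 MPa overnight and examine a part that the beam has not touched. If it recovers, waiting at the target is enough.

If the lower hold gives usable images, adopt it, budget the extra night, and state the history alongside the cell dimensions. If it does not, move on to a much slower ramp, a new medium or a different crystal form.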